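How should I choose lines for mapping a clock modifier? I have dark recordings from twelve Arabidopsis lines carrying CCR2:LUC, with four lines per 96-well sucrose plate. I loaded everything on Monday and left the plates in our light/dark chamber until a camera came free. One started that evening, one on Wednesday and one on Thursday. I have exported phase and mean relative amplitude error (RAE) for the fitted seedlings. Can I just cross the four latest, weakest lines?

Each trace comes from a genotype and its handling, and your plates received zero, two and three extra light/dark cycles in the wells. Those cycles can weaken rhythms in darkness and push peaks back roughly an hour apiece. Thursday's lines could look three hours late without carrying any modifier, leaving you with nothing to map.

Since line and waiting time are confounded, rerun before crossing. Sow separately for each camera slot, entrain on growth plates, load six-day-old seedlings shortly before dusk and begin recording that evening. Spread the lines across plates, with the parental reporter line on each.

Fit an identical window of three or more cycles by FFT nonlinear least squares, and take phase from the second peak. Your exported means omit the weakest plants, so list the percentage unfitted and rank weakness by (sum of fitted RAEs + number unfitted) / total seedlings. Cross the lines that remain late or weak.

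Don't just subtract an hour per day. That estimate comes from one laboratory, and you would need age-matched parental controls at each wait to check it.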